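When you measure a band, how do you know whose signal you have measured? Take amyloid precursor protein in brain extract. Secretion trims off only a small piece, so the secreted and full-length proteins run almost together on a gel. Probe a domain they share, call the result secreted protein, and you overestimate it.

Nothing about that is peculiar to brains. If the separation barely distinguishes two things, and the detector doesn't distinguish them at all, one collects the other's signal.

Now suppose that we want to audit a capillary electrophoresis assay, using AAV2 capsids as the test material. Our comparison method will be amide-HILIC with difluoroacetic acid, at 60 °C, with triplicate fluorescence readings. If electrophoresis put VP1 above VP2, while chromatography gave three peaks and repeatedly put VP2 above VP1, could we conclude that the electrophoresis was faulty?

Match up the pieces. VP1 and VP2 are our longer and shorter relatives. The column is our gel, and tryptophan, which fluoresces in both, is our shared domain. So we should suspect that signal is changing hands. And for this separation we know which way: heat weakens retention, the peaks overlap, and VP1 is counted as VP2. We might reject a perfectly good assay.

At 60 °C, the apparent VP1:VP2 ratio can drop to about half, flipping the ranking however well the triplicates agree. The blot calls for a more selective antibody, but we can improve the separation itself. Bring the column to about 25 °C, use a shallow gradient, and wait for the later peaks. Cross-check by intact mass spectrometry, remembering that neither detector gives absolute composition. Then compare the electrophoresis with the cool, resolved run.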